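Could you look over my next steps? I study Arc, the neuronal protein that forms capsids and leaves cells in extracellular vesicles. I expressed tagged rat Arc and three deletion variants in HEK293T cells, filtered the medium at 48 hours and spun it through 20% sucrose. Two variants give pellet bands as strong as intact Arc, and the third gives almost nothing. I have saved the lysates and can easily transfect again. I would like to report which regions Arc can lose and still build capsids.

Your two strong bands show that those variants leave the cell in something that sediments. Vesicles carrying unassembled or aggregated Arc could also cross the filter and the cushion, so you need to see capsids before calling either region unnecessary.

1. Repeat the transfections independently, including intact Arc and empty vector each time.

2. Blot lysates and pellets with the same antibody. Calculate 100 × (variant pellet/lysate) / (intact pellet/lysate), and label it release of pelletable Arc.

3. Fix cells at harvest for thin-section electron microscopy, and search the cell surface, cytoplasm and extracellular space. Imaging is the decisive step, especially for the two variants that look normal on the blot.

4. Confirm that you can recognize capsids with intact Arc against the empty-vector background. Otherwise, their absence from a variant tells you nothing.

5. Image the pellets too if the sections are unclear or conflict with the blots, since sections can miss scarce or irregular shells. Protease protection cannot replace this, because a vesicle would also shield aggregates.

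6. Read the results together. A band with regular shells supports assembly, whereas a band with only amorphous material suggests release without proper assembly. A weak band with shells retained in cells points to an export problem. If an expressed variant gives neither band nor structures, suspect early assembly failure.

If you find only aberrant material, conclude that the region is needed for recognizable capsids under these conditions. The deletion might cause misfolding, so this would not prove that the region makes assembly contacts. Until you have images, report that the variants are released in pelletable form and that capsid formation is undetermined.

This caution rests on limited, qualitative evidence from retroviral Gag. I cannot say how often it applies to Arc, but matched blots and images will test it for your constructs.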